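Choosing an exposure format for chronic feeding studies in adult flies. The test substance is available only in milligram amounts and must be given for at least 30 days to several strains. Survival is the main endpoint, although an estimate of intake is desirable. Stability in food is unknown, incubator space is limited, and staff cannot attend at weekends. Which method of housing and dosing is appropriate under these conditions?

Use small groups in standard narrow vials, with the substance applied to the surface of a shallow layer of food. This uses little compound and tolerates weekends unattended.

Start with 10 to 15 flies of one sex on 2 to 3 mL of food, aiming for about 100 per strain and dose. Spread 25 to 50 µL of solution on top, let it dry, and treat controls with vehicle. Transfer to freshly dosed vials and score deaths on Monday, Wednesday and Friday, keeping them at 25°C and about 60% humidity. At 50 µL of 1 mM, a 400 g/mol compound requires about 0.26 mg per group over 30 days.

Freeze single-use stock aliquots and, if possible, check recovery from food at 0 and 72 hours by HPLC or LC-MS. Surface dosing gives an uneven concentration, so intake will be approximate. Estimate it in separate vials for each strain by adding Blue No. 1 to the dosing solution and measuring internal plus excreted dye over 24 hours.

There are two useful alternatives:

- Mixing the compound into cooled food gives a better-defined concentration and is preferable if supply allows.
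- Housing flies singly in 96-well plates saves space, but transfers are harder and still needed every 2 to 3 days. Condensation in film-sealed wells appears to kill some strains early, so pilot each strain against vials first.

Reserve capillary feeding for short weekday intake measurements, since it needs daily attention and shortens lifespan.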